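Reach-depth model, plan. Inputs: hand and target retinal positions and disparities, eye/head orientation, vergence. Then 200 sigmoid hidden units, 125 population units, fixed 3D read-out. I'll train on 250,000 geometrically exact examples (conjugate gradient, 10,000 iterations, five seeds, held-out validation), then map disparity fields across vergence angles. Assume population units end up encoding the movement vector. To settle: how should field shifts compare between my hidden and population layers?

Each hidden unit passes a sum of visual and vergence drives through a sigmoid. With separately coded inputs, changing vergence adds an offset to that sum, altering response height and width without moving the preferred disparity. Population units combine many such responses, so vergence reweights differently tuned components and can move their peaks.

One risk is that the same shift measure treats the layers differently. Saturation can move a hidden unit's centroid or half-height point while its peak stays fixed. This can be substantial for monotonic or edge-truncated fields, but comparing interior peaks avoids it.

Another is assuming that vergence cancels between hand and target. Near straight ahead, distance is roughly I/(v + d), where I is interocular separation, v is vergence and d is crossed disparity. Movement depth is therefore I/(v + d_target) − I/(v + d_hand). With hand disparity fixed, changing vergence also moves the implied hand. Preserving a given movement then requires a target disparity shift, per unit vergence, of roughly (hand distance/target distance)² − 1. This vanishes for zero movement depth, but with the hand at 50 cm it is about +0.6 for a target at 40 cm and −0.3 for one at 60 cm. Cancellation is therefore too incomplete to erase the difference between layers.

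The expected result is gain-modulated hidden fields with essentially stationary peaks, and population fields that shift with vergence. With hand disparity fixed, population shifts should vary in size and sign with preferred movement. With physical hand position fixed, they should approach full compensation, about one degree less crossed disparity per degree of added convergence, although the changing hand input must then be acknowledged. Both layers should be mapped under the same convention, with gain and peak shift reported separately.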